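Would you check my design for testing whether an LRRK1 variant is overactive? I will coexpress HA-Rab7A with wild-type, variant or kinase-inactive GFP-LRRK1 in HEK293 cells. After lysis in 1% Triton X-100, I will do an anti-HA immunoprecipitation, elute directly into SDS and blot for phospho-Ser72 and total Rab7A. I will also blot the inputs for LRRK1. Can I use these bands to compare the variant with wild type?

Yes, and your buffer suits the job. I would ask for 0.3% CHAPS if you were capturing GFP-LRRK1 and then giving it substrate and ATP, since Triton preparations underestimate its activity in that assay. Your beads capture the substrate, and no reaction follows. The phosphate you detect was added while the cells were intact, and your LRRK1 blot measures only abundance.

Harvest every dish in cold Triton buffer with phosphatase and protease inhibitors. Reserve some input, apply equal amounts of lysate to the anti-HA beads, wash them identically and elute. Triton brings out about double the Rab7A that CHAPS does from these cells, both total and phosphorylated, so stay with it for all replicates.

From unsaturated bands, calculate phospho-Rab7A / total Rab7A in each eluate. Use the kinase-inactive sample as background and the inputs to check LRRK1 expression. Go ahead as designed, and if the variant repeatedly gives a higher ratio at comparable expression, conclude that it drives more Rab7A phosphorylation in cells.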